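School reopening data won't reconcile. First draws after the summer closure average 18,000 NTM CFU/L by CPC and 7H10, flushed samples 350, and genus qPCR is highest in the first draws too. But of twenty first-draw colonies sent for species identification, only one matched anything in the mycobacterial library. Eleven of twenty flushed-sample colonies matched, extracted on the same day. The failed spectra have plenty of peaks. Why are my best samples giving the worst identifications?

Most of those first-draw colonies probably aren't mycobacteria. Stagnation boosts background organisms, some survive CPC, and peak-rich spectra argue against failed extraction. The qPCR can reflect a real NTM increase without validating your colony count.

1. Search the existing spectra against the general bacterial library, and acid-fast stain each colony type. Use 16S sequencing for unmatched non-acid-fast isolates.

2. If they are acid-fast, suspect a species your library covers poorly, or mixed colonies. Restreak, repeat MALDI, and sequence hsp65 or rpoB if they still fail.

Treat both counts as presumptive, since nine flushed colonies failed too, and recalculate each sample from its own confirmed fraction of each colony type. Report presumptive and adjusted counts beside the qPCR.

If background dominates, resample using smaller volumes on 7H10 with PANTA, or on NTM Elite agar, because overgrowth may also have hidden slow growers. Add heterotrophic plate counts and disinfectant residual, as high background warns you where CPC may not be enough.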